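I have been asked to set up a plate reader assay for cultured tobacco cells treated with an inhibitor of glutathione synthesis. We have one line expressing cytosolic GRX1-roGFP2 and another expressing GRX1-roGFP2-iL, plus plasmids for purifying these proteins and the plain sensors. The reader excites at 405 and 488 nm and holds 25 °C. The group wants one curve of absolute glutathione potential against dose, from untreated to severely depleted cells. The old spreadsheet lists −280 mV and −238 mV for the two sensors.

Those spreadsheet values belong to the free sensors, and both of my lines carry N-terminal fusions. I am tempted to keep them because glutaredoxin only catalyzes exchange, but attaching it changes the protein. Borrowing them could make the roGFP2 results about 10 mV too oxidizing and put a false step where my two datasets meet.

1. I will use each sensor within about 30 mV of its midpoint, which means GRX1-roGFP2 for normal cells and the iL fusion for severe depletion.

2. I will titrate each purified fusion beside its free sensor, allowing 2–3 hours in degassed pH 7.0 buffer. For roGFP2 I need reduced/oxidized DTT (standard potential −323 mV), and for iL I need dihydrolipoate/lipoate (−290 mV). Each mixture's potential is its standard value plus 12.85 ln([oxidized]/[reduced]).

3. After subtracting background, I will convert each 405/488 ratio R into the oxidized fraction, OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]. Here k is oxidized over reduced intensity at 488 nm. I must measure k and both endpoints with H₂O₂ and DTT, separately for protein and cells.

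4. I will fit E = E°′ + 12.85 ln[OxD/(1 − OxD)] for each midpoint. If a fusion repeatedly comes out more negative, I should believe it. Failing a titration, I will use −290 mV for GRX1-roGFP2 and −243 mV for the iL fusion. Support for these is limited, and the small iL shift may be within error.

5. I will put cellular OxD into that equation with each fusion's own midpoint, then subtract 59.16 × (pH − 7) mV using the cytosolic pH.

6. Readings outside roughly 10–90% oxidation are unreliable, so near those limits I will check against the other line at the same dose. My report will state both midpoints and the pH.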